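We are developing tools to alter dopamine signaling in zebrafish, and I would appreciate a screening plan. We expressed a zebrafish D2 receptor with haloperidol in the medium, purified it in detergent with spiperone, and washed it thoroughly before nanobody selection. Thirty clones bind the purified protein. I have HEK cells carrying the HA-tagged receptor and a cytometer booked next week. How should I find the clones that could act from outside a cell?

Put drugs into your first cell screen. Some extracellular nanobodies bind well only to receptor holding a particular ligand, often the one washed away before selection. A single stain in buffer would send those clones to the bin.

1. Assign all thirty clones to vehicle, spiperone, haloperidol, an agonist such as quinpirole, and at least two further antagonists of differing size and chemistry. This choice matters most. If you must economize, protect the vehicle and spiperone wells. Do not swap in methylspiperone, because even a small modification can destroy recognition.

2. Treat cells for 30 minutes at 4°C, beginning with 10 µM drug. Calculate occupancy after dilution as L/(L + Kd), with L the final drug concentration, and increase weak ligands until it approaches 99%. Use affinities for the fish receptor, which may differ from human values.

3. Mix in one volume of nanobody for a final 250 nM and leave it for an hour.

4. Include the matching drug at saturation, normally 5 µM, in every wash, the secondary reagent, and the tube on the cytometer. Otherwise a dependent clone may fall off before you measure it.

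5. Gate on surface HA. Start by accepting signals fivefold above receptor-negative cells treated with the same drug.

6. Note whether each hit ignores ligand, is blocked by it, or requires it. Leave the remainder unassigned and try them on permeabilized cells. No drug will uncover a cytoplasmic epitope on intact cells.

7. Verify drug-requiring hits with binding curves in the presence and absence of drug, and pursue them as candidate allosteric modulators. Titrate the partner antagonist against constant agonist, with and without nanobody. Measure radioligand off-rates too, particularly for tight binders, because a nanobody can retain a drug without visibly shifting signaling.

Little is known about how common these clones are across receptors. Without enrichment for extracellular binding, expect fewer, and let your own vehicle and drug wells settle the number.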